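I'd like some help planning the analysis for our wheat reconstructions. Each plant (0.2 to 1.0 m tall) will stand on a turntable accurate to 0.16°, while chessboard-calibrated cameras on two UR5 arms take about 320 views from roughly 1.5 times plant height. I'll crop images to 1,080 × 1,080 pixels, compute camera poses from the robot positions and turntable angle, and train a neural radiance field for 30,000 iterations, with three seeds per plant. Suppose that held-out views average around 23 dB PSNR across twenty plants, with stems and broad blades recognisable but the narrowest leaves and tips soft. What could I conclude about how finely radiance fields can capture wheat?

A radiance field treats the supplied poses as exact, so misaligned views blur narrow structures first. With the plant filling the frame, one pixel covers roughly 0.2 to 1 mm, and leaf tips span only a few pixels.

The turntable's 0.16° moves a point 200 mm from its axis by about 0.6 mm, or roughly one pixel on a mid-sized plant. Camera orientation matters more: at a focal length of roughly 1,500 pixels, just 0.1° shifts the image by nearly three pixels. Errors of that order are likely once arm accuracy, hand-eye calibration and registration between the two arms combine. They are enough to soften tips while leaving broad blades recognisable, and they also depress PSNR through the held-out poses. All three seeds inherit them. Leaf sway after each rotation could add similar blur.

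The result would therefore show what this rig and pipeline achieve, without establishing how finely radiance fields can capture wheat. Pose error probably contributes materially. Refine all poses, including held-out ones, by bundle adjustment initialised from the robot values, aim for subpixel reprojection error, let plants settle, and retrain. Sharper tips would implicate the poses, while remaining softness should be tested against image resolution and training length before blaming the model.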